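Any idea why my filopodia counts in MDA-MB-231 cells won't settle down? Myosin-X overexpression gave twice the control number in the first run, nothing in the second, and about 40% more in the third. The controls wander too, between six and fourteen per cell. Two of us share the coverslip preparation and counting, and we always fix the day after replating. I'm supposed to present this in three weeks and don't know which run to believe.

Don't believe any single run yet, because your controls vary as much as the effect. I'd suspect these, in order:

1. You two may prepare or count differently. Both recount the same 20 blinded images today. Disagreement means you need shared scoring rules, while agreement points to the samples.
2. Density and spreading time may drift. Standardize seeding, coating and hours since plating, and have one person fix gently with warm 4% formaldehyde. Check how each run's coverslips were coated, since a more adhesive surface might lower filopodia counts.
3. Expression may vary. Score isolated cells within a preset fluorescence range, and confirm myosin-X reaches the tips.

Then run three independent repeats over two weeks, with about 30 cells per condition and matched tag-only controls. Plot paired means for each run. If time runs short, present all three original runs, recounted blind, as preliminary.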